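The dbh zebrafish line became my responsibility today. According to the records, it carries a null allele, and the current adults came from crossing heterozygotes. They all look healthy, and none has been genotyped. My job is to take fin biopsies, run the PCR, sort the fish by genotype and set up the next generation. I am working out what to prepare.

The decision that matters most comes before I net anything: the bath must contain 0.08 mg/ml tricaine. The standard 0.16 mg/ml often kills adult homozygotes, and until the PCR is done, any fish could be one. Trying the standard bath on a couple of animals would prove little, since three in four are not homozygous mutants.

Stock volume is target concentration times bath volume divided by stock concentration. For 200 ml, I need 4 ml of buffered 4 mg/ml stock and 196 ml of system water.

I will clip each animal as soon as it loses balance and ignores a gentle tail pinch, provided its gill covers are moving steadily. Slow induction is no reason to add stock. Afterward I will watch it in clean water until it swims properly, and look again that evening and the following morning. No dose-response curve supports this concentration, so I should track losses by genotype.

For the next generation I will use heterozygotes, because homozygotes sometimes die during mating or soon afterward.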